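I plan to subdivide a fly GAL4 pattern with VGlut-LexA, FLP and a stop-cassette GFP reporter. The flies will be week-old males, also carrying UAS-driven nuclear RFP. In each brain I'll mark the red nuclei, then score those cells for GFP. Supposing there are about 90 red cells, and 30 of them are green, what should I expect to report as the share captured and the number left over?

You are treating one labelled population as part of another, which works only if its members really belong to the total. Flip-out intersections can apparently mark neurons beyond the counted parent pattern, though nobody knows why. When the two counts come from separate genotypes, those neurons swell the share and reduce the remainder.

To do that, they have to enter your tally. You will read both labels in one brain and score GFP only in cells already marked as red. A green cell outside the red pattern is never counted, so all 30 belong to the 90.

Go ahead with ordinary division and subtraction. Expect to report that the intersection captures about a third of the RFP-labelled pattern, leaving about 60 cells without GFP. Calculate both values per brain and give their means and spread.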